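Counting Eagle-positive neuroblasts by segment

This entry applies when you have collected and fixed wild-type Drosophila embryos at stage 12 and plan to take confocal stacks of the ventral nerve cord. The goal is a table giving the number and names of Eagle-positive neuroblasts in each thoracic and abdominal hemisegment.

1. Stain for Eagle, Msh and Engrailed, plus Deadpan if possible to exclude progeny. Never give up Msh, because Eagle and Engrailed cannot distinguish thoracic NB3-3 from its medial neighbour.
2. Expect five cells per thoracic hemisegment and four per abdominal one. The classical list omits a thoracic cell, provisionally called NB3-4.
3. Mark NB6-4 and NB7-3 first, since both are posterior and express Engrailed. State whether you count abdominal NB6-4, which is a glioblast.
4. Among the rest, call the Msh-negative cell NB3-3. Position misleads, because in the thorax NB3-4 takes its expected place.
5. Name the Msh-positive cells from there. NB3-4 is immediately medial, and NB2-4 is anterolateral. Record their markers too, as names vary between maps.
6. Check the same embryo's abdomen, which should lack that medial Eagle-positive, Msh-positive neuroblast.
7. Reinspect thoracic counts of four for missed or merged cells. Log how often you see five, because that rate is not established.

Do not apply these numbers to later stages, Hox mutants, or gnathal and terminal segments, whose arrays differ.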